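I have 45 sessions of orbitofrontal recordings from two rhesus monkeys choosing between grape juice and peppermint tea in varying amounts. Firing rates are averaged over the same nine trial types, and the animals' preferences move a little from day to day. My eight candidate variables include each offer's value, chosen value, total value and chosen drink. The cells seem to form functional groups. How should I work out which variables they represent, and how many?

Decide how many separately from which. Centre, normalise and mirror the responses, then compare spherical k-means clusters with nearest-signed-variable assignments using adjusted mutual information: (MI − chance MI) / (larger partition entropy − chance MI). Report the best subset at every size.

Treat the peak's count as conservative, because correlated values and shifting preferences probably merge real clusters. It could show about half your variables. Evidence for that fraction is thin, so test recovery on simulated cells with your correlations, noise and drift. Set the count by regression, adding variables while each explains at least another 5% of responses.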